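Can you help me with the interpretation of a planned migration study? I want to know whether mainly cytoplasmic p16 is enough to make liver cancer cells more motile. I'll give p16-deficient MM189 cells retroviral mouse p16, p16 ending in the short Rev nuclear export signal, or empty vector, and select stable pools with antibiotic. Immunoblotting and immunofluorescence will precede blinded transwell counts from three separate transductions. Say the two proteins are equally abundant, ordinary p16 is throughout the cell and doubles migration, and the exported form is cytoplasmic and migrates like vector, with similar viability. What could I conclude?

I first wonder whether export can keep up, since a 16 kDa protein can diffuse through nuclear pores within roughly a minute or so. Your immunofluorescence would show that it does, although brief nuclear visits will continue. Nor is the cytoplasm short of protein: if roughly two-thirds of ordinary p16 is there, export at equal total abundance raises that pool by up to half.

Could the tag have broken it? I am adding about ten residues to a flexible tail outside the ankyrin repeats that bind CDK4 and CDK6. The tag would have to remove nearly all activity to erase a doubling, and misfolded p16 would probably be less abundant. I think that is unlikely, though CDK4 co-immunoprecipitation and an export-dead version of the tag would check it.

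Growth differences also seem insufficient, because p16 should slow division and so reduce counts rather than double them.

I would conclude that mainly cytoplasmic p16 is not sufficient to increase MM189 transwell migration at an expression level where ordinary p16 does. This suggests that the effect needs a nuclear pool or normal shuttling, without showing that nuclear p16 alone is enough. A nuclear-targeted version would test that next.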